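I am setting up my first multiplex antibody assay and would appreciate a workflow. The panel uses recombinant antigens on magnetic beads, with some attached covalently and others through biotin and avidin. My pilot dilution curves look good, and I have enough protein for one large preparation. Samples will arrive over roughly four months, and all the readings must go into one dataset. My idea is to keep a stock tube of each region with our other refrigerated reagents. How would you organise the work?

Replace those stock tubes with single-use aliquots, frozen at −80°C on the day you make them. Sturdy antigens may last two months in a refrigerator, but others shift within weeks, and biotinylated ones are the likeliest to do so. Some signals grow while others fade. A sample's result would then depend on its arrival date, in a way that rescaling whole plates cannot remove.

1. Finish coupling, antigen loading and blocking, then take each region up in pH 7.4 PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. This ordinary buffer is sufficient without glycerol.
2. Count each suspension and portion it by run, adding a few reserve tubes. Multiply wells by beads per well and add a pipetting margin. A full plate takes 96 × 500 × 1.25 = 60,000 beads per region, with the aim of reading at least 30 per region in each well.
3. Freeze the portions right away, shielded from light. Set aside one of each at 4°C.
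4. A day later, thaw a set and run it alongside the unfrozen one. Use triplicate serial dilutions of serum that recognises the entire panel. Calculate 100 × standard deviation / mean between conditions. This should generally be under 10%, much like your replicates, and the curves should coincide. Switch any antigen that fails to smaller, freshly coupled batches.
5. On assay days, take out one tube per region, thaw, resuspend and combine. Do not return anything to the freezer, because further cycles have not been tested.
6. Include a newly thawed control serum on all plates. Graph each antigen by date at a dilution in its linear range, and take increases as seriously as decreases. If you need another batch, compare old and new side by side.

Your schedule fits the working allowance of six months frozen and exceeds the one month allowed at 4°C. Both figures come from one laboratory's practice, and the direct evidence covers only brief freezing of viral antigens, so let your own checks decide.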